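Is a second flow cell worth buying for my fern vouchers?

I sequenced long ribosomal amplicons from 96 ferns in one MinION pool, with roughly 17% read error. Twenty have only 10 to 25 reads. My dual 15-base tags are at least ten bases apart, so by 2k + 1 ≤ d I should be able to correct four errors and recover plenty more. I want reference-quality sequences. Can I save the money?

Budget for more sequencing. Your inequality holds only when the tag has been found in the right place and contains no more than k errors. Neither is assured with your reads, and ten mismatches may amount to fewer edits once indels count. Four edits can blend different ferns and leave the polished sequences about ten times less accurate on average.

Assign reads only when both tags match within two edits, with primer matching configured independently. Drop poor and wrong-length reads. For vouchers with fewer than 30 left, try three edits, and rerun those that still miss the mark, aiming for 100 or more. Ten reads may name a fern while leaving mistakes in its sequence. Cluster each voucher's reads to detect mixtures, then build and polish.

The evidence for these limits is thin, so leave some tag combinations empty in the rerun and keep below the tolerance at which their share of reads jumps. Also subsample your deepest vouchers repeatedly to see where agreement with independent references levels off.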